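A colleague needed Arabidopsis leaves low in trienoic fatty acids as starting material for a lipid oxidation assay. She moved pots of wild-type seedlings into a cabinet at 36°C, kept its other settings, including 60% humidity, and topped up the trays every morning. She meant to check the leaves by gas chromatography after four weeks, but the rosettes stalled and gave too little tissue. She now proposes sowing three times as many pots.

More pots would probably yield more stalled plants. The setting to change is humidity, which should be at least 80% when potted Arabidopsis spends weeks above about 32°C. At 60%, air at 36°C has roughly twice the drying power of air at 22°C. Leaves probably lose water faster than roots replace it, even with full trays. In humid air, wild type can keep growing for about a month at 36°C, though it will be sterile.

She should establish seedlings for seven days at 17°C, then transfer them to a humidified cabinet, having confirmed with a logger at plant height that it holds both 36°C and at least 80% humidity. She should harvest expanded leaves after 25–30 days, because early samples understate the lipid shift. Before using the batch, she should check that new leaves kept forming and that 18:3 is down to roughly a fifth of total fatty acids.

The 80% figure rests on one laboratory's experience, so a single pilot tray should come before the full sowing.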